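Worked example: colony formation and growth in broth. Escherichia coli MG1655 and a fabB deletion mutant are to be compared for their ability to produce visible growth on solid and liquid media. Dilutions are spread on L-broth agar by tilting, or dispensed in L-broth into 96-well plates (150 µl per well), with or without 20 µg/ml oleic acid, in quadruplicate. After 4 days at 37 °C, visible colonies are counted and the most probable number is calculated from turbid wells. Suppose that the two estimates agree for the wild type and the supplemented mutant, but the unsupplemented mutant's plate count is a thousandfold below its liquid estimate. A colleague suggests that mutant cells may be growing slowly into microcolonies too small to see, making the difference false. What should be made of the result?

The difference is real. Without added oleic acid, a mutant cell is about a thousand times less likely to produce visible growth on agar than in broth under these conditions.

The colleague's suggestion would matter if the claim were that the cells die on the plate or never divide there. The comparison, however, concerns visible growth, and a cell that has made only an invisible microcolony after four days has failed that test. Nor does the liquid assay set an easier standard. A 150 µl well needs roughly a million or more cells to look turbid, and that many would make a small visible colony. Both assays therefore require some twenty or more doublings from one founder in the same time. Four days is also generous, given that the wild type forms colonies overnight. Microcolonies, if present, would describe how growth on agar falls short, and the gap would remain.

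The controls support this reading. Agreement for the wild type shows that the two counting methods are comparable, and agreement for the supplemented mutant shows that this strain can be spread and recovered efficiently. Most probable number estimates can be uncertain by a factor of a few, far short of a thousand.

FabB is needed to make unsaturated fatty acids, so the unsupplemented mutant presumably depends on traces in the medium. That limited supply supports visible growth far more readily in liquid than on agar, and oleic acid restores colony formation.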